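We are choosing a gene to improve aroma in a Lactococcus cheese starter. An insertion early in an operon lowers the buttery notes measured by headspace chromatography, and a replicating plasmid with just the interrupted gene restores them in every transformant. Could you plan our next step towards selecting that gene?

Check whether those transformants also regained downstream expression. The plasmid may recombine into the operon and reactivate silenced genes, even in every clone, although evidence for that mechanism is limited. Run downstream RT-qPCR on the cultures used for chromatography, including parent, mutant and empty-vector controls. Test the transformants for integration by vector-to-chromosome PCR, and for repair with primers outside the cloned region. Credit your gene if aroma recovers while downstream genes stay silent. Otherwise, supply the downstream genes alone and verify their expression before choosing.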